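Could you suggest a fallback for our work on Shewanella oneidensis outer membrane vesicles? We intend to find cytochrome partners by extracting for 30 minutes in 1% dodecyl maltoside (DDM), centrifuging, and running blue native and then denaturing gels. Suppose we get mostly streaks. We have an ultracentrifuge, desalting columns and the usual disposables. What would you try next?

Consider what your cleanup can actually separate. A spin removes particles and desalting removes small solutes, so an interfering substance carried in soluble assemblies tends to escape both. Vesicle lipid held in detergent fits that description. If it is causing the streaks, either treatment would probably leave them unchanged, and you might abandon intact cytochrome complexes as too fragile to study.

I would wash the extract on an ultrafilter. That can sharpen smeared patterns from Bacteroidetes vesicles, although lipid removal is an unconfirmed explanation and the benefit in Shewanella is only a suspicion.

Keeping everything cold, mix 200 µl of dye-free extract with 1.8 ml of native buffer containing 0.5% DDM. Reconcentrate to 200 µl on 100 kDa regenerated cellulose. Avoid tighter filters, which accumulate the roughly 70 kDa detergent micelles. Wash part again using 0.1% DDM, then run matched protein amounts after zero, one and two washes. If it helps, streaks should contract into aligned spots. Before adopting it, look for small cytochromes in the filtrate and for new subcomplexes suggesting dissociation.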